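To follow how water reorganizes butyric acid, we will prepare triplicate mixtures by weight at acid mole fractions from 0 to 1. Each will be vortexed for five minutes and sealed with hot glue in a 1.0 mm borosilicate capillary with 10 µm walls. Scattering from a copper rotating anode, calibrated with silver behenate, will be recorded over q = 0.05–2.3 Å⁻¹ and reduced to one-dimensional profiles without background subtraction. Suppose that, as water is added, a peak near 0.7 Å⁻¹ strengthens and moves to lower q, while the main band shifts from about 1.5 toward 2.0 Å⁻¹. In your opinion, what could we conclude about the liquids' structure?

You could conclude that water promotes nanoscale segregation into polar and hydrocarbon regions whose spacing grows with hydration, while local packing changes from acid-like to water-like.

The peak near 0.7 Å⁻¹ corresponds to a spacing of about 9 Å, consistent with hydrogen-bonded polar regions separated by propyl chains. Its strengthening and movement to lower q suggest that water collects around the carboxyl groups, swelling these regions and increasing their contrast. The main band moves from chain contacts at roughly 4.2 Å toward water's characteristic band, largely reflecting the changing proportions. These profiles do not specify a unique aggregate shape.

The unsubtracted glass does contribute a broad halo near the main band, but the beam crosses only about 20 µm of glass against 1 mm of liquid. Allowing for density, that is roughly 5–10% of the scattering material, and it is similar in every sample. Such a small, fixed background could neither create a growing, moving peak near 0.7 Å⁻¹ nor shift the main band by 0.5 Å⁻¹, so both trends belong to the liquid.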